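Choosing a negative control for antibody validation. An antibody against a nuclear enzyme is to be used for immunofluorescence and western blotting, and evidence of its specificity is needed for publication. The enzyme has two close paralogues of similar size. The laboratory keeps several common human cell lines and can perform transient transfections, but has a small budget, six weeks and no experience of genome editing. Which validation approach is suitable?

Use siRNA knockdown in a line that expresses the enzyme well. Transfect two or three independent siRNAs that spare the paralogues, at 10 to 20 nM, alongside a non-targeting control. At 72 hours, the band and nuclear staining should both fall substantially under identical imaging settings. Confirm by RT-qPCR that only the target transcript drops, and extend to 96 hours if the protein persists.

Because the paralogues could hide within the same band, also express tagged versions of all three proteins separately. The tag confirms expression, and the antibody should recognise only its target in both assays.

Check public RNA-seq for the laboratory's lines, since one may lack the enzyme and provide a free extra negative control. Confirm by RT-qPCR and keep the knockdown, as low RNA does not prove the protein is absent.

A ready-made knockout line is a cleaner control if one can be borrowed, but making one in six weeks is risky. Peptide blocking and secondary-only controls do not establish specificity.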